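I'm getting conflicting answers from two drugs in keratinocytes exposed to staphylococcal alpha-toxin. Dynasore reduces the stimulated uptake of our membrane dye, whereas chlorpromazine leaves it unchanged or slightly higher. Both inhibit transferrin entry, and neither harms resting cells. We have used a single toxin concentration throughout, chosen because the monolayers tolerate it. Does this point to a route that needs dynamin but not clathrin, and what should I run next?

Your interpretation rests on the chlorpromazine failure, which is informative only if those cells stayed intact. This drug inserts into membranes and might lower their tolerance of the toxin. Extra injury could then brighten the cells despite a working block. That explanation is unproven, but you can measure the injury directly.

Try your usual toxin concentration alongside one-half, one-quarter and one-eighth of it. Cross these, plus a toxin-free condition, with vehicle and each drug. In all wells, record what percentage of cells admit propidium iodide during the assay. Look for concentrations that still stimulate uptake while that percentage stays under about 5 and is not raised by either drug.

There, calculate each trace's fold change from baseline and divide it by the fold change for the same pretreatment without toxin. Compare integrated responses from the same day.

If chlorpromazine fails only where damage climbs, those concentrations cannot identify the route. If it also fails in undamaged cells, test potassium depletion and a clathrin knockdown with the same safeguards before proposing independence.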